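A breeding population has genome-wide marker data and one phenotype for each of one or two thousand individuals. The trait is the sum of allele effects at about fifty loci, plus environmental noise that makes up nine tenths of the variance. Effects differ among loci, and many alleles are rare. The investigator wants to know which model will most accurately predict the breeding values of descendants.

Dividing the genetic variance by fifty gives 2% per locus, wrongly suggesting that nothing stands out and GBLUP must win.

Start instead from the variance of one locus, 2p(1−p)a², with allele frequency p and effect a. For normally distributed effects, the largest fifth supply about two thirds of Σa². U-shaped frequencies make contributions more unequal still, so a handful of loci carry much of the signal.

GBLUP's identical marker priors ignore this concentration. A random forest chooses splits that most reduce squared error, and so favours markers near those loci. This probably explains why it can win modestly on additive traits, especially with small references and heritability around 0.1. Adding QTL shrinks every share, lowering forest accuracy while scarcely affecting GBLUP.

It follows that the comparison must vary QTL number. Simulate 50, 100 and 5,000, tune separately, and fit both models to 20 shared replicates. In descendants, calculate d = cor(forest, truth) − cor(GBLUP, truth), and report mean d with SD(d)/√20. The crossover is not firmly established, so locate it using your own markers and effect distribution.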